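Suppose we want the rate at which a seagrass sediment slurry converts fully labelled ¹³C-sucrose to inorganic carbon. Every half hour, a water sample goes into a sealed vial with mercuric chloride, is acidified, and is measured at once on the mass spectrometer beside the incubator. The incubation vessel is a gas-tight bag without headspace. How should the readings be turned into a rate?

Begin with the sources of inorganic ¹³C in a vial:

measured ¹³C = natural background + label respired before sampling + label respired afterwards.

The last term matters when vials are stored with labelled organic carbon in them. Such samples from seagrass slurries sometimes show evidence of further metabolism despite mercuric chloride, which is the reason for freezing a second portion and checking substrate loss. Here, however, acidification and measurement follow sampling directly. Any active cells have almost no time to contribute, so that term drops out.

Let C be the sample's total inorganic carbon concentration, calibrated with standards acidified in the same way. Let x be its ¹³C atom fraction, and x₀ the fraction in unlabelled slurry. Subtracting the background leaves

E = C × (x − x₀).

The slope of E against time, over the linear part of the series, is the rate of labelled carbon mineralisation. Each sucrose molecule carries twelve labelled atoms, so dividing by twelve expresses it in sucrose equivalents. Poisoning alone is sufficient, so take each reading as the value at sampling and fit the slope.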